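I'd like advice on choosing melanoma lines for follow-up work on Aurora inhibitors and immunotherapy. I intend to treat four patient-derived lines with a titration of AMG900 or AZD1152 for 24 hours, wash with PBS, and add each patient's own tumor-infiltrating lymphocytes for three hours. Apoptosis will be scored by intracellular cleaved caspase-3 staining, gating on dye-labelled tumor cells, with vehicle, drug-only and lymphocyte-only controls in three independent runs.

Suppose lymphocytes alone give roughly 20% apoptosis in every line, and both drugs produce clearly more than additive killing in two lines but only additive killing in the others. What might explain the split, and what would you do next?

If this selection later proved wrong, one step your controls couldn't have seen is drug carrying over to the lymphocytes and masking sensitization in two lines. However, washing removes most of it, and Aurora inhibitors chiefly affect division, which three hours of killing doesn't require. Carryover would have to suppress killing substantially, with both drugs, in just two cultures. That is unlikely.

Treatment could also reduce target numbers and raise the lymphocyte-to-tumor ratio. Over 24 hours, this should be modest unless a line divides quickly or detaches, and a count after washing would show it.

The likeliest explanation is a real difference in how the lines respond to Aurora inhibition, probably Aurora B, which both drugs hit. Equal baseline killing argues against simple differences in lymphocyte potency. Candidates include the fraction passing through mitosis, p53 status and senescence, apoptotic priming, and changes in antigen presentation.

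I would take both sensitized lines forward and keep the additive pair as comparators. First compare growth rate, phospho-histone H3 suppression and polyploidy, and try longer pretreatment in the additive lines. Then measure HLA class I and lymphocyte degranulation, alongside sensitivity to a lymphocyte-independent apoptotic trigger, to separate better recognition from easier killing.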